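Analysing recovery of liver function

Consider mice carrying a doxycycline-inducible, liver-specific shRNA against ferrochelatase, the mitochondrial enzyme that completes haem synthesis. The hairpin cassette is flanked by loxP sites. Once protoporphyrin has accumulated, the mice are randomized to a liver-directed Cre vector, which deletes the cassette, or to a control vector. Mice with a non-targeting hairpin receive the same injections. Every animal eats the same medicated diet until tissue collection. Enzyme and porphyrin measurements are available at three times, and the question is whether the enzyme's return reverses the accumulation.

Before attributing recovery to a protein, ask what else changed when silencing ended. Trouble can arise when a mitochondrial knockdown is released by stopping doxycycline. The antibiotic impairs mitochondrial translation, and deficient animals may suffer at doses that leave controls well. Relief from the drug can then mimic rescue, including its genotype × withdrawal interaction. Such experiments call for near-normal expression of an shRNA-resistant transgene during continued dosing, with a withdrawal arm alongside. This sensitivity has only modest support and is not found consistently between laboratories. Readers using withdrawal should check for it by medicating animals made deficient by other means.

In the present example, the medicated diet continues until collection. Any burden from doxycycline is imposed on both arms, and drug removal cannot explain a difference between them. The ordinary factorial analysis is appropriate, and no additional transgene is needed.

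First, confirm that Cre restored ferrochelatase in the liver and that the enzyme remained low after the control vector. Incomplete deletion would limit the recovery that could be expected.

Second, fit porphyrin level against hairpin, vector, collection time and their interactions, treating each mouse as one experimental unit. Use logarithms if the spread grows with the mean.

Third, calculate the following contrast at the planned endpoint, with its confidence interval:

Effect = (knockdown with Cre − knockdown with control vector) − (non-targeting with Cre − non-targeting with control vector).

The second bracket accounts for general effects of Cre expression.

Fourth, compare the Cre-treated knockdown mice with the pretreatment samples and with the non-targeting mice. These comparisons distinguish reversal from slower accumulation and show how complete the recovery is.

A negative contrast, accompanied by returning enzyme and a fall from pretreatment porphyrin levels, supports the straightforward conclusion that restoring ferrochelatase reverses the accumulation.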